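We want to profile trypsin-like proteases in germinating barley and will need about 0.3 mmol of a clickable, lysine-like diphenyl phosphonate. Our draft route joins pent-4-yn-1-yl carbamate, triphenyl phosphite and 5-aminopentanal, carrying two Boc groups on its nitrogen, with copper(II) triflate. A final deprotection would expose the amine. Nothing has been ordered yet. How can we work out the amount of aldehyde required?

Start from how the product is assembled. The Birum-Oleksyszyn condensation joins one molecule each of aldehyde, carbamate and phosphite, and the side chain is then unmasked. With aldehyde limiting, the amount required is:

aldehyde = target amount ÷ (condensation yield × unmasking yield).

The condensation yield decides this calculation. For doubly Boc-protected 5-aminopentanal it is 0.05 or less, for reasons that have not been established. Even with perfect deprotection, you would need at least 0.3 ÷ 0.05 = 6 mmol, and possibly far more.

Now mask the same nitrogen as an azide. With your carbamate and phosphite, 5-azidopentanal gives about 0.6–0.7. The requirement becomes 0.3 ÷ 0.6 = 0.5 mmol, divided by the fraction you recover from the reduction. No improvement in Boc removal could close that gap, so change the aldehyde.

Small organic azides can explode. Make this one in small amounts behind a shield, and never distil it or the azido alcohol.

1. Heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Extract into ether, and wash out all inorganic azide before the material meets dichloromethane, acid or copper.
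2. Oxidise the alcohol with Dess-Martin periodinane in dichloromethane for 4 hours, letting it warm from 0 °C to room temperature.
3. Stir the aldehyde with your carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature, then isolate the phosphonate.
4. Treat a small portion with polymer-supported triphenylphosphine in THF for 72 hours at room temperature, providing water to hydrolyse the iminophosphorane. Filter off the resin and confirm that the alkyne and both phenyl esters remain.

That portion supplies the missing term in the formula. Divide 0.5 mmol by its fractional yield, and prepare that much 5-azidopentanal for the barley probe.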